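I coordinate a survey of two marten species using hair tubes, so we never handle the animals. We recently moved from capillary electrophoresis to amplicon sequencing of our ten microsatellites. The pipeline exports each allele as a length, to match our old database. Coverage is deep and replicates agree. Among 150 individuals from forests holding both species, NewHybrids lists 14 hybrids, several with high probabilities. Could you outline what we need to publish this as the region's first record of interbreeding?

Your alleles are still recorded as lengths at just ten loci. Sequencing measures those lengths well, but two species can arrive at the same length by separate mutations, and extra coverage does nothing about that. On such data NewHybrids can declare on the order of 10% of pure individuals hybrids. It is therefore possible that you have no hybrids at all, even with those probabilities.

First, put known pure martens of both species through the same pipeline, drawing on areas beside the shared forests and far from them.

Second, and most important, find out how often your analysis invents a hybrid. The evidence behind my round figure is slight, and your cutoff and loci may perform differently. Generate simulated parentals, F1s, F2s and backcrosses from the references, and keep every analysis setting unchanged. Calculate f as parentals called hybrid divided by parentals simulated. If 14 is compatible with 150 × f, given its uncertainty, the count cannot support a first record.

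Third, see which individuals Structure also flags at K = 2. Leave the others open, because that program can overlook true hybrids.

Fourth, drop and restore the references, and analyze subsets of martens. An assignment that depends on which other animals are present deserves little trust.

Fifth, obtain thousands of SNPs from candidates and references, using an assay suited to hair DNA. A recent hybrid should have ancestry from both species and lie between them on the principal component that separates them.

Sixth, count SNP site patterns for distant A, shared-forest A, shared-forest B and an outgroup, in that order. Evaluate D = (ABBA − BABA)/(ABBA + BABA) with a block jackknife. Present local gene flow predicts a positive value, while a value near zero suggests none or older exchange. Mismatched mitochondria would not settle this.

Call the animals putative hybrids until confirmed. Should the SNPs show no mixing, write the paper about strong isolation.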